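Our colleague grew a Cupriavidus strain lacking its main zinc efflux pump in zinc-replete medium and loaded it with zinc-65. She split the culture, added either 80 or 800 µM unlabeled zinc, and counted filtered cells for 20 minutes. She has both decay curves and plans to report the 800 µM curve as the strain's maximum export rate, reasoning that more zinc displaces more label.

These curves arise from exporters drawing on a pool that the chase itself enlarges. Near the growth-inhibitory dose, incoming zinc may impair cells and dilute the tracer, so the stronger chase could release label more slowly.

She should measure this mutant's half-inhibitory concentration and test several chases around a tenth of it, keeping a large excess over tracer. She also needs total cellular zinc by ICP-MS before and after each. Slower label loss with soaring zinc calls for a lower dose and does not establish reduced total export. Evidence for this slowdown is narrow, so those checks should decide.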